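How can a droplet wet more leaf and yet earn a lower spreading score? The score divides its final width by its width in flight. Pipetted surfactant droplets can hold bubbles, which widen them without adding liquid, so a good formulation is marked down. Any score can mislead when the treatment reaches its denominator.

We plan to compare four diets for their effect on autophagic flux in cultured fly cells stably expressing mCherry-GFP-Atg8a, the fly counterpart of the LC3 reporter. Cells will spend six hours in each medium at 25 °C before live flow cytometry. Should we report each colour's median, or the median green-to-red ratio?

The second option also divides by something within the treatment's reach, and a change common to both terms will cancel.

| Role | Droplet | Cell |
|---|---|---|
| Signal | Width on the leaf | GFP, quenched by lysosomal acid |
| Reference | Width in flight | mCherry |
| Disturbance | Air enlarges it | Digestion reduces it |
| Error | Spreading looks poorer | Induction looks weaker |

With mammalian mCherry-GFP-LC3, red can fall almost as far as green within six hours. Results differ between labs, and in fly cells this is only a suspicion, so follow both colours through a starvation time course.

Plan on reporting each colour. A droplet's reference can be recalculated from its volume, but here you need a control line, expressing mCherry-GFP without Atg8a and given every diet. For each line and colour, divide the treated median by the same-plate fed median. Divide the reporter's value by the control's, and subtract from one. The green score measures autolysosome formation, and the red score measures degradation. Use the ratio only if red proves steady on all four diets.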